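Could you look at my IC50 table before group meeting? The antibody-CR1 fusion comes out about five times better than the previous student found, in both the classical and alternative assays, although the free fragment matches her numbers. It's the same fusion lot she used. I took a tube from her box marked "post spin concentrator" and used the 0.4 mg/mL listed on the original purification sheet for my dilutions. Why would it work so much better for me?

Your tube is probably about five times more concentrated than you assumed, at roughly 2 mg/mL. The 0.4 mg/mL on the purification sheet likely predates the spin concentrator. That would put extra fusion in every well, shifting both pathways equally while leaving the free fragment unchanged. I can't see the table here, but that is the pattern you describe.

Mix the tube gently, spin it down and measure A280 against its storage buffer, using the fusion's own extinction coefficient. Check her notebook for a final concentration too. If it reads about 2 mg/mL, multiply your IC50s by the measured concentration divided by 0.4. You shouldn't need to repeat the assays, provided the curves cover the midpoint and both plateaus.

If it really is 0.4 mg/mL, compare your calculations with hers, particularly the molecular weight and whether you each counted whole molecules or CR1 arms, although that alone would explain only about twofold. Then run SEC, because concentrating can create aggregates with greater apparent potency. Testing an unconcentrated aliquot alongside yours would settle whether the material differs.

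For group meeting, show the corrected values if you have the reading, or mark them as awaiting a concentration check. Write the measured concentration and date on the tube for the next person.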